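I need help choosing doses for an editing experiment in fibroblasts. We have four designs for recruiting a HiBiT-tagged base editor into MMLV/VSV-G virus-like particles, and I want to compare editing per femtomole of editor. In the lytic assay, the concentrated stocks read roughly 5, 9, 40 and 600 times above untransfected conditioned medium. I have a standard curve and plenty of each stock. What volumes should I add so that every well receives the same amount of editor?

Those volumes depend on how much of each reading comes from the editor, and your blank cannot tell you that. Particles of this kind can give lytic HiBiT signal with no tag present, while conditioned medium stays near baseline. Your weaker stocks could be mostly or wholly background. Scaling them up would deliver less editor than you think, and you might mistake poor loading for poor activity.

1. Make about three independent preparations with the editor lacking HiBiT, alongside fresh tagged stocks, and concentrate everything the same way. Match the controls to each design if particle composition differs. This is the essential step, since the background in your system cannot be assumed.
2. Determine the particle content of every preparation by p30 ELISA.
3. On a single plate with buffer and standards, assay all preparations at full strength, one tenth and one hundredth.
4. Subtract buffer and keep readings in the linear range. Calculate specific signal as S = T − U × (Pt/Pu), with T and U the tagged and untagged readings and Pt and Pu their p30 inputs.
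5. Accept a design as measurable only when S is greater than three standard deviations among the untagged preparations at that input. Check marginal positives with an editor immunoblot, because neat replicates and linear dilution do not prove specificity.
6. Convert each accepted S to a stock concentration using the curve, the dilution and the assayed volume. The dose volume is then the desired femtomoles divided by femtomoles per microliter.

List any design that fails step 5 as undetected above particle background. You can test it at matched p30, but you cannot calculate its editing per femtomole. If your strongest stock proves about a hundredfold brighter than untagged particles, its correction will be negligible. Before calling any of the editor packaged, add protease protection or fractionation with the same untagged controls.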